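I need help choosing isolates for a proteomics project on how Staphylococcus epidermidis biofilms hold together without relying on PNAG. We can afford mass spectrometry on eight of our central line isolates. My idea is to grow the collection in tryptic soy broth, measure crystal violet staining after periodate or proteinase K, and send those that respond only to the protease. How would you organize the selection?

A detachment reading is the biomass left after a reagent has acted and the well has been rinsed. Staining stays high if the target polymer is dispensable, but also if the reagent fails to disable it. Periodate fails in this way on some PNAG-dependent clinical isolates, including heavy producers. Since a biofilm can need protein as well as PNAG, your rule could spend proteomics slots on mixed matrices. Base the selection on dispersin B, which cleaves PNAG.

1. Grow and wash replicate biofilms, including ATCC 35984 and a known PNAG-independent strain. Periodate clearing ATCC 35984 does not vouch for the other isolates.

2. Add 200 µl of dispersin B, at 20 µg/ml in Tris, to one set. Incubate for 30 minutes at 30°C.

3. Give a second set 100 µg/ml proteinase K in 20 mM Tris, 100 mM NaCl, pH 7.5, for two hours at 37°C.

4. Give a third set 10 mM sodium metaperiodate in water for two hours at 37°C. Experience with periodate is inconsistent across labs, and some find no resistance, so see how it performs in your collection.

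5. Rinse, stain and compare each set with its own reagent-free wells. These must stain well above background. Count only losses larger than the variation among replicates.

6. Compare the two sugar-directed treatments. A response to dispersin B alone means that periodate missed PNAG dependence. A response to both validates periodate for that isolate under these conditions. Periodate alone does not establish PNAG, because it attacks other sugars, and a response to neither leaves the question open.

7. Drop every dispersin B responder from the shortlist. Those that also respond to proteinase K, even partly, have mixed matrices.

Test the remaining protease-sensitive isolates by ica PCR and anti-PNAG blot, and fill your slots from those negative on both.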